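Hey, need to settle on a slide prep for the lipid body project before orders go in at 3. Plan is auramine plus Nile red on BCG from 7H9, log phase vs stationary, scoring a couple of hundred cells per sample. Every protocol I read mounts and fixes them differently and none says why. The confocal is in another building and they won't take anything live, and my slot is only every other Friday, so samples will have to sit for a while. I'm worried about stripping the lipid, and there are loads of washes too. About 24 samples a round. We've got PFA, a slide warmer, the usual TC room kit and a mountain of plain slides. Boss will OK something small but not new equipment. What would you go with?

I'd fix in suspension with PFA, store the cells cold, and stain on adhesive slides just before each slot. Order poly-L-lysine slides to survive the washes, plus #1.5 coverslips and an aqueous, non-setting antifade if you have none.

Wash in PBS with 0.05% Tween 80, fix in 4% PFA for 30 to 60 minutes (or your locally validated kill time), wash, and refrigerate in PBS. Confirm kill by plating, starting now because it takes three to four weeks. Match storage times between groups.

Air-dry 10 to 20 µl spots, several per slide, with log and stationary side by side. Start with auramine for 15 minutes, 0.5% acid alcohol briefly, Nile red at 10 µg/ml for 10 minutes, then permanganate for a minute, rinsing gently between steps. Image within a day. Avoid flaming, methanol fixation and solvent mountants, which can disturb lipid.

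Acid alcohol is the main remaining risk, so include a Nile red only slide initially. If it shows more lipid bodies, shorten the decolourisation.

The cheaper alternative is coating your plain slides with 0.01% poly-L-lysine for five minutes and drying them. If cells still wash off, stain in tubes, accepting some loss at each spin. Or try spotting in 0.5% BSA, drying, warming (65°C, two hours), then giving at least four hours of cabinet UV-C, which makes the albumin adhesive. Check against tube-stained cells first, since albumin binds Nile red, and heat or UV may alter lipid bodies or staining.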